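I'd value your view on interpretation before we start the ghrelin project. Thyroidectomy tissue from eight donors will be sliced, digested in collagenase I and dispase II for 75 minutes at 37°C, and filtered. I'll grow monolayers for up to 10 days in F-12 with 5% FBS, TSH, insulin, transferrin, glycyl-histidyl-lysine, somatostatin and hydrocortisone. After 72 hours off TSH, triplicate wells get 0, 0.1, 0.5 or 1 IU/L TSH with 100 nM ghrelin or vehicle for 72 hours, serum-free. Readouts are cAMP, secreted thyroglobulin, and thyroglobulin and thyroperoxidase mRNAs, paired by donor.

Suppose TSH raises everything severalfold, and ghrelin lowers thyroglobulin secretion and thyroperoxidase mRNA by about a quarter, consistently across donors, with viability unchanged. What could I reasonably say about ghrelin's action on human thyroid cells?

I picture a thyrocyte going through this. It is cut from its blood supply, digested out of its follicle, spread on plastic for up to ten days and then deprived of TSH for three. Could its ghrelin receptors have changed by the time it is tested? Any clipped by the enzymes have had ample time to be replaced, but expression could drift in culture. Receptor loss would tend to hide an effect, and here there is a consistent one. To create it, culture would have to induce a response absent from the tissue in donor after donor. That is possible but less likely, and it mainly limits how far I would extrapolate the size of the effect.

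Is the cell still behaving as a thyrocyte? It has lost its colloid and follicular architecture, yet TSH raises cAMP, thyroglobulin and thyroperoxidase severalfold, so the machinery I care about is working. Somatostatin and hydrocortisone may set its baseline, but the paired vehicle wells share that history. Unchanged viability, with two different readouts falling, argues against simple toxicity.

During the last 72 hours, the cell probably sees a high ghrelin concentration that fades as the peptide is deacylated and degraded. Serum-free medium slows this, and decay would more likely weaken the response than invent one. Still, 100 nM is roughly a hundred times circulating levels or more, so I would state the dose in the claim.

I could reasonably say that 100 nM ghrelin acts directly on primary human thyroid cultures, without pituitary involvement, to reduce TSH-stimulated thyroglobulin secretion and thyroperoxidase mRNA by about a quarter. A parallel fall in cAMP would suggest action at or before cAMP accumulation, while unchanged cAMP would point downstream or to another pathway. Claims about the receptor involved, physiological concentrations or thyroid hormone output would need further experiments, but the modest inhibitory effect stands, and I would go ahead as planned.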